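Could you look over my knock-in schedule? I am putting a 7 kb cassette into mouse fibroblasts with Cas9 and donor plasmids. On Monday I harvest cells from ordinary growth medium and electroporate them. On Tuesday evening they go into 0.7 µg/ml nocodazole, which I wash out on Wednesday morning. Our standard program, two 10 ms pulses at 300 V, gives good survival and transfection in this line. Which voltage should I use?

Use your standard 300 V. Fibroblasts become fragile when they spend the night in nocodazole before electroporation, and then you would drop to about 250 V to avoid killing most of them. Your cells meet the drug a day after the pulses, so they are in the state your program was optimized for. Lowering the voltage could simply cost you transfection.

Count survivors on Tuesday as usual. Nocodazole's benefit for knock-in varies between labs, so keep one dish on DMSO alone and compare junction-confirmed insertion after about ten days.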